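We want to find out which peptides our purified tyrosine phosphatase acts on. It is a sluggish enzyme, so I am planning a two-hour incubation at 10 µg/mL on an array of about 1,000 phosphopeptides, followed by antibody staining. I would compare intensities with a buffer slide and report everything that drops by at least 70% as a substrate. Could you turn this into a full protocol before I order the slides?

Budget for soluble peptides too, because a 70% drop shows only that less antibody bound. An inactive mutant of another weak phosphatase, XopH, may even give more hits than the active enzyme, though that unexplained excess could be a one-off.

1. Run buffer, enzyme and an equal concentration of catalytic mutant on two slides each.
2. Compute 1 − (treated signal / buffer signal) and apply your cutoff to every comparison, including the two buffer slides.
3. Sort out staining and normalization first if the buffer comparison produces hits or paired slides conflict.
4. Should the mutant score repeatedly, try washing treated and buffer slides in 6 M and then 3 M urea, for 20 minutes apiece, before staining. Signal that returns indicates masking. If it stays low, check whether the mutant preparation makes product in solution.
5. When hits are confined to active enzyme, incubate them in solution at 0.5–50 µM, along with a known substrate and a randomly picked non-hit.
6. Stop samples at several times between 1 and 120 minutes with trifluoroacetic acid at 1% final, and quantify both peptide forms by HPLC.

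That last step decides the report. Write "substrate" where you measured product, and "candidate" for hits you have yet to test.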